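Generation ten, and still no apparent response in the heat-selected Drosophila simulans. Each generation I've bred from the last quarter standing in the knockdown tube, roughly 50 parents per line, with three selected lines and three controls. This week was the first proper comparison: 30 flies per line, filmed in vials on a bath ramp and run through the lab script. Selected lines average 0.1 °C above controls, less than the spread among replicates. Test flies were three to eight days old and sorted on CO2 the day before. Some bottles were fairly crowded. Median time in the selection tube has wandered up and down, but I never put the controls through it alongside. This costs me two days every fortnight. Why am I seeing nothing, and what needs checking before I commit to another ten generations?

My best bet is that I selected one trait and measured another. The tube rewards staying upright under acute heat, while the script presumably scores last movement on a ramp, and gains in one need not carry over. Without controls in the tube, I haven't tested the direct response, and the wandering medians could just be day effects.

The other candidates, likeliest first, are these:

- The comparison was too noisy. Age, crowding and recent CO2 all affect heat tolerance, and crowding shifts whole bottles, which could explain the spread among replicates.
- The script is mistiming the endpoint. If its noise threshold came from constant-temperature runs, it may count bubbles or flicker after coma as movement, inflating the ramp values. An equal shift would preserve line differences, but endpoints set by shared artifacts could hide them. Scoring 30 of the filmed flies blind, five per line, will show the size and direction of any error without any new rearing, so I'll do it first.
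- Selection is weaker than it looks. If females mated before selection, unselected males sired many offspring, cutting the response by up to half. I'd need to select virgins and pair them afterwards, checking that heated males are fertile.
- The base stock had little heritable variation, which is plausible if it was inbred or had few founders.

The deciding test is all six lines through the selection tube. I'll rear them for one generation without selection, or preferably two, at about 50 eggs per vial, then test at four to five days old without CO2. I'll aim for 100 flies per line on each of three days, coded and in random order, logging tube temperature and recording sexes separately. Lines are the replicates, with day as a block.

Keeping the top quarter gives a selection intensity of about 1.27, so even a heritability of 0.1 predicts roughly 1.3 standard deviations after ten generations, or half that with unselected fathers. That should be visible.

If the selected lines clearly outlast the controls, I'll continue, with the tube as my main assay and controls alongside every few generations. If they don't and I find a mating or temperature fault, I'll fix it and retest after four generations. Otherwise, I'll stop or restart from a more diverse stock.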